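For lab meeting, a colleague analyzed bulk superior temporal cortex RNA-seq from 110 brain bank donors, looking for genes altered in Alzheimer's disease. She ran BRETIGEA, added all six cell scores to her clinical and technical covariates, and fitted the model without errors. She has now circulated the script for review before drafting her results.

Using every available score is customary, but it assumes each tracks a cell population. The oligodendrocyte progenitor (OPC) score probably doesn't: its markers typically correlate near 0.1, whereas other types manage about 0.4–0.8.

She should report median pairwise correlations for each type's top 100 markers, plus agreement between estimates from 100 random subsets (50 of the top 500, or 25 of 250 for OPCs). Unless OPCs prove coherent and stable, she should refit with the remaining five. How much her gene list will change is unknown until she compares fits.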